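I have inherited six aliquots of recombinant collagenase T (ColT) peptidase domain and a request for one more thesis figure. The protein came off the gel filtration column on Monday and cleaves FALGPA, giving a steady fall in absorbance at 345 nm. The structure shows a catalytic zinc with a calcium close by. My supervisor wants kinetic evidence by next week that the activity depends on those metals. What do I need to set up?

I should strip with EDTA and restore zinc and calcium together. My instinct was 1,10-phenanthroline, since it spares calcium, but overnight at 10 mM it can cost this domain about half its activity for good. Neither metal, nor the pair, brings that back, and I could misread the failure as evidence against zinc dependence.

Other labs' results are mixed, so I will first check recovery from each chelator on one aliquot. Then comes the full run.

1. I will leave enzyme in 10 mM EDTA overnight at 4 °C, beside a mock tube.
2. I will desalt both into metal-free 250 mM Tricine, 400 mM NaCl, pH 8.2. Tricine binds zinc, so changing buffer would mean retitrating it.
3. I will dilute each to 0.1 mg/ml and split it four ways: no metal, 10 µM ZnCl₂, 10 mM CaCl₂, or both, for 30 minutes at 4 °C.
4. I will assay about 10 µg/ml enzyme in matching buffers at 25 °C and 345 nm. An extra stripped sample gets 1 mM EDTA in the cuvette.
5. I will cover about 0.03 to 3.5 mM FALGPA and fit v = Vmax[S]/(Km + [S]), repeating the triplicates independently because scatter can swamp single-metal effects.
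6. I will divide by the mock given both metals. Gel-filtered enzyme may be only half active, so the plain mock could double my apparent recovery.

I expect little from either metal alone and roughly fourfold from the pair, mostly in Vmax, so one enzyme dilution should do. The stripped sample will probably still be active, perhaps because a closed conformation shelters some metal. I must not spend the week stripping toward zero. The cuvette containing EDTA will give my lowest baseline.

My legend should claim this only for the isolated domain, this peptide and overnight treatment.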